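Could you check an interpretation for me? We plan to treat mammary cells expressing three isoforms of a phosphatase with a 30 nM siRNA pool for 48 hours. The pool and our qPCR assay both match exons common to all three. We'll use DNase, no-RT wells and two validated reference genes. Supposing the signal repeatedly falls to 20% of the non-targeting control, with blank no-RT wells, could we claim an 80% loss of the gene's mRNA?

Genomic DNA is the usual objection, but blank no-RT wells would dispose of it.

What made me pause is that one number will stand for a family of related products. Disturb one member and the rest may shift, perhaps through feedback. With an isoform-specific siRNA, the unmatched isoforms often rise or fall, depending on the siRNA and generally by less than the target, so each needs measuring under each treatment.

That error, though, depends on assuming that some unmatched, unmeasured isoform stayed at 100%. Your pool targets all three, your assay counts all three, and your claim concerns their sum. This is ordinary whole-gene knockdown, for which a shared-region assay is the right measurement.

Calculate 2^(−ΔΔCt) as usual, and report an 80% reduction in total mRNA, with the spread between transfections.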